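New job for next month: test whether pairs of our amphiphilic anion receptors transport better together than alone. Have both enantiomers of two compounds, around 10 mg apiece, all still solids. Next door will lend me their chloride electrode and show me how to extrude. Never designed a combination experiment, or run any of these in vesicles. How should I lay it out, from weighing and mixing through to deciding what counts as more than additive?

Measure each compound's dose response first, then compare mixtures against a prediction from those curves. Allow a week to learn the assay, one for singles and two for pairs.

1. Weigh about 2 mg of each accurately and make 10 mM stocks in DMSO, since some amphiphiles that transport from DMSO appear inactive from plain water. Results with aqueous stocks are mixed, so compare both on one active compound, and report stock solvent and concentration. Where pipetting allows, vary the dose by volume, as stock concentration can affect aggregation.

2. Hydrate a dried POPC film in 490 mM NaCl with 5 mM phosphate, pH 7.2. Freeze and thaw nine times, extrude 25 times at 200 nm, and dialyse against matching sodium nitrate buffer. Budget 2 mg of lipid per run.

3. Calibrate the electrode and use 5 mL of 0.5 mM lipid in nitrate buffer. Add stock directly while stirring (25 µL gives 10 mol%), record for five minutes, then add detergent for 100% release. Include volume-matched DMSO blanks and a known transporter.

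4. Test six to eight loadings, starting across 0.01 to 10 mol% of lipid, and fit efflux at 270 seconds to get each EC50. Go higher for weak transporters, provided the blanks don't leak. Enantiomers can differ, as POPC is chiral, but check purity and concentration if they do.

5. Four samples give six pairs. Start with (R)-A plus (R)-B and (R)-A plus (S)-B, then the two racemates, then the mirror-image pairs, which may behave differently. Premix in DMSO in the ratio of their EC50s and run a full dose series. Mixtures can aggregate even in DMSO, so also try adding the partners separately if a pair underperforms.

6. At the mixture's 50% point, divide each component's dose by its EC50 alone and add the two fractions. This combination index is 1 for additivity. I'd decide beforehand to require below 0.7, with a confidence interval excluding 1 across three vesicle batches, rerunning singles alongside.

Avoid simply adding percentage effluxes, because a steep dose response makes a compound appear synergistic with itself. If one partner is inactive, hold it at a fixed loading and see whether it lowers the other's EC50. Follow up hits at 1:3 and 3:1, and check calcein leakage to exclude membrane damage.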